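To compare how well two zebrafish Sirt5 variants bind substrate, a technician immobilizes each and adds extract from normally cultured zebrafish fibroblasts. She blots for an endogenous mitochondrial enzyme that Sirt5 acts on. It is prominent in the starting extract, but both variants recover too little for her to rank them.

Question 1: How can plentiful prey bind so poorly?

Sirtuins in the fibroblasts may already have converted it to weakly binding, deacylated product. The antibody detects it either way.

Question 2: What should she change first?

She should expose living cultures to 10 mM nicotinamide for 24 hours, then harvest. Modified prey needs time to accumulate, and inhibiting the extract restores nothing.

Question 3: How will she know whether it helped?

She should process untreated cultures in parallel and compare bound-to-input ratios. This starting dose is borrowed from limited mammalian work, so she should also check prey acylation and cell health.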